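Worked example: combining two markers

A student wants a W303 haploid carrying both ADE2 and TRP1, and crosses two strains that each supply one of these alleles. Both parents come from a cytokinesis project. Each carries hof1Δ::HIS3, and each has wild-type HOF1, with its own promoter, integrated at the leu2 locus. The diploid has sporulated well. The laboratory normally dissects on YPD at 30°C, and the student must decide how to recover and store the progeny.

The choice of medium becomes critical when a W303 spore has no working HOF1 gene. Such spores die on YPD even at 25°C, whereas most grow at that temperature on synthetic glucose medium. They should be dissected onto fully supplemented synthetic plates and maintained there, since rich medium continues to harm them after germination.

In this cross, however, both parents have an intact HOF1 gene at the same locus. Every spore will inherit a copy, so none will lack the protein. The laboratory's ordinary procedure is appropriate.

1. Prepare YPD plates containing 10 g yeast extract, 20 g peptone, 20 g glucose and 20 g agar per litre. Let the surfaces dry before use.
2. Treat a small sample of the sporulated culture with Zymolyase until the ascus walls loosen. Dilute it gently so that the four spores remain together.
3. Run a drop along one side of a plate, and use the needle to set out each tetrad in a row of four. About a quarter of the spores should carry both of these unlinked markers, so a dozen tetrads is ample.
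4. Incubate at 30°C for two to three days.
5. Confirm that most tetrads have produced four colonies. Replica plate onto medium lacking adenine and medium lacking tryptophan, and check that each marker segregates 2:2.
6. Choose colonies that grow on both, preferably from complete tetrads, and determine their mating types with tester strains.
7. Streak two or three independent isolates for single colonies, grow them in liquid YPD and freeze them in 15% glycerol at −80°C.

The decision follows from the full genotype of the spores. If one of these strains were later crossed to ordinary W303, the deletion could segregate away from the integrated copy, and recovering those spores would call for synthetic plates at 25°C. The present cross produces no such class.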